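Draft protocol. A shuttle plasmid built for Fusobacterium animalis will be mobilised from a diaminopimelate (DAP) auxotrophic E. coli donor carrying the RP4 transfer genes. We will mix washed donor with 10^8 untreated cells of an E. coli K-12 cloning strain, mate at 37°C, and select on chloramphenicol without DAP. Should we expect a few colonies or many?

Comments. Surviving donors won't confuse the count, because they cannot grow without DAP.

A modest number of unconditioned recipients can be a warning sign, since rare transfer then leaves plates nearly bare. With F. animalis as recipient, 10^8 cells would give only one to ten colonies, which is why one scales up and tries 12% ethanol for 15 minutes, worth about fourfold in one strain.

That shortage requires a poorly receptive partner, however. Yours is E. coli K-12, which RP4 machinery enters very efficiently, whatever the plasmid's eventual destination. Expect many colonies, and proceed as drafted.

1. Wash both cultures free of antibiotics.
2. Mix, spot on LB agar with DAP, and incubate for a few hours.
3. Resuspend, and plate tenfold dilutions on the selective agar to obtain countable colonies.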